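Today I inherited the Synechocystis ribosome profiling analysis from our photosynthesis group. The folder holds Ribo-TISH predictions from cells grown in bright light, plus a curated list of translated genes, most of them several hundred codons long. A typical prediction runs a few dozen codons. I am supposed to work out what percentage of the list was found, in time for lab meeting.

Those predictions are far too short for those genes. They are probably nested fragments, which Ribo-TISH often reports in bacteria. In-frame fragments share their gene's stop, so matching stops would pass them off as whole genes. I'll demand 70% overlap in both directions, using coding coordinates:

`bedtools intersect -u -s -f 0.7 -r -a curated.bed -b tish.bed | wc -l`

I'll divide by the list's size, then repeat at 0.01 and 0.9. If most hits survive only at 0.01, I'll confirm the truncation in a browser and present all three percentages, leading with the 70% result.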